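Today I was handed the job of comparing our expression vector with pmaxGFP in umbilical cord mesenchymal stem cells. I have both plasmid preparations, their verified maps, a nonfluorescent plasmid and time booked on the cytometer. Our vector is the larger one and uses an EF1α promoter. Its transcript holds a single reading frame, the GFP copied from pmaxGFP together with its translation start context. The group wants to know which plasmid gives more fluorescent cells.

My first question is whether the two plasmids make the same fluorescent protein. A kit control can look unfairly strong when its competitor carries another GFP, even one as close as TurboGFP, because dimmer cells sink into autofluorescence and go uncounted. In that case I would need to put one reporter into both backbones.

Here the maps settle it. Our reporter came from pmaxGFP with its start context, and it sits alone in the message in both plasmids. There is no reporter difference to separate out, so I can compare them directly without cloning anything.

I will transfect equimolar amounts, which means scaling the mass by plasmid length. I will use the cord cells themselves, since an easy line might hide a gap that matters to us. Cells given the nonfluorescent plasmid will set the gate, and all samples will be harvested at the same time and read with the same settings.

Reagent, passaging and density can change results about twofold, so I will run both plasmids side by side on several separate days. For each day, I will divide our vector's percent positive by that of pmaxGFP and do the same for intensity. Then I will summarize those ratios and their spread.

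I can read the ratios as the vector effect. Values near one will mean that the plasmids perform about equally. If ours is consistently lower, I will recommend the kit backbone for now and suggest testing the promoter and intron first. The different promoter is part of what I have been asked to compare.

I will also look at whether the positives blend into the negative peak, since the percentage would then depend strongly on expression strength. A claim about DNA delivery would need something like plasmid qPCR on isolated nuclei. The group only wants to know which plasmid yields more fluorescent cells, and the direct comparison answers that.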